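Antibody staining of a mosquito's gut is meant to reveal the malaria parasites lodged there. But fix the gut with paraformaldehyde before applying one antibody, 32F71, and a heavy infection can look like none. Fixation probably alters the fold that it recognises.

Chemists, meanwhile, load nanoparticles with streptavidin by offering it a few biotins on polymer tethers. If the surrounding coating is as long as the tethers, most particles can stay empty, probably because the biotin is buried. In each case the target is there, and its partner fails to bind.

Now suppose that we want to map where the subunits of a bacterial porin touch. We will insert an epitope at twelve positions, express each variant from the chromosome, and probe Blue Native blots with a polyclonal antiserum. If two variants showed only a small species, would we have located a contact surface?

Our map relies on recognition surviving a structural change, and anything unrecognised gets scored as absent. An insertion might alter an epitope, as the fixative seems to, while neighbouring subunits might bury others, like the coating. We could end up drawing contacts where none exist.

The reason is unsettled, but a polyclonal really can miss a mutant's whole complex while displaying a smaller form, and an anti-tag antibody can also miss it. So probe duplicate blots with both, each titrated under native conditions, and measure bilayer conductance and cellular transport. Keep a position as a candidate when both antibodies see only smaller forms and function changes to match. Even then, the insertion may be acting from a distance.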